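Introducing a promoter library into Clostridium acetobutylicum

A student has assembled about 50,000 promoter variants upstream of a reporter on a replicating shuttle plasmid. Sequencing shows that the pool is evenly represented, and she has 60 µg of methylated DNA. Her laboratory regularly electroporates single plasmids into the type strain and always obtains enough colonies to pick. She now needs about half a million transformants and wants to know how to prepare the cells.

Most people would first grow a culture to an OD600 near 1 and wash it once. That supplies a few clones, but at a few thousand transformants per microgram it would leave her short. The main remedy is to harvest much earlier, growing about five times more culture to compensate. The full procedure can raise yield a thousandfold or more.

1. Grow serial dilutions overnight in 2×YTG, anaerobically at 37°C. Add 10 mL of one that is still growing vigorously to 310 mL of medium.
2. **Harvest at OD600 0.2–0.25.** For more cells, increase the volume instead of waiting.
3. Spin in six tubes at 5,000 × g for 10 minutes at 4°C.
4. Wash each pellet with 40 mL and then 15 mL of ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4), pooling into two tubes before the last spin.
5. Resuspend in 1.6 mL altogether, or 1/200 of the culture volume.
6. Add DMSO to 10%. Use immediately, or store at −80°C and thaw on ice for 20 minutes. Verify the reported eight-week shelf life yourself.
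7. Mix 590 µL of cells with at least 10 µg of Φ3T I-methylated plasmid in a chilled 4 mm cuvette. After two minutes on ice, pulse at 2.0 kV, 25 µF and infinite resistance.
8. Add 1 mL of warm 2×YTG, transfer into another 9 mL and recover for at least four hours at 37°C.
9. Pellet at room temperature, resuspend in 0.5 mL and plate tenfold dilutions on selective clostridial growth medium.

The evidence is limited, the individual changes have not been separated, and results elsewhere are mixed. Before committing the library, test your batch with a replicating plasmid, calculating efficiency as colonies ÷ (µg DNA × fraction of the whole transformation plated). Division during recovery can inflate this figure. If it remains near 10³, examine harvest density and methylation first.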